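# Test CMK sensitivity on plates, and sample liquid cultures early

In budding yeast carrying an irreversibly sensitized kinase, inhibition by CMK fades in liquid culture, even though the drug binds covalently. After one dose, substrate phosphorylation falls within 15 minutes but at least partly returns by 60–90 minutes, about one cell cycle. A late sample therefore understates inhibition. Yet CMK in agar blocks growth for days when the sensitized kinase is Bur1 or Kin28. In practical experience, sensitized Bur1 cells keep growing in liquid CMK, so a growth curve can make a good strain look insensitive.

One untested explanation is that cells keep making kinase while free drug runs down in liquid, whereas agar gives a few cells a large reservoir. Alternatively, the drug may stay active while cells adapt. Plates and early sampling work either way.

To test sensitivity, spot threefold dilutions of the strain beside its parent on YPD agar containing 10 µM CMK, with a matching DMSO control plate. Look for poor growth specific to the sensitized strain on CMK. Inhibiting the nonessential kinase Ctk1 gives only smaller colonies, most clearly at 16°C.

To measure phosphorylation in liquid, add 20 µM CMK and sample at 15 minutes. One dose is enough for this, although some phosphorylation can remain. For longer inhibition, try redosing every 20–30 minutes. This strengthens growth arrest in practical experience, but its effect on phosphorylation is not established, so verify it by immunoblot and treat the parent identically.

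Results differ between labs, so check your own strain against its parent. Compare growth on CMK plates and in liquid CMK, and use whichever separates the strains. If neither does, or you plan liquid experiments, blot a phosphorylation that requires your kinase at 0, 15, 60 and 90 minutes, using your working cell density. If a strain-specific drop reverses, sample before it does. If it persists, one dose covers that period. If nothing drops, check the allele, CMK stock and readout. This detects fading but not its cause.

Fading inhibition is established for sensitized Bur1, Ctk1 and Kin28 with CMK in one strain background. Do not assume that inhibition lasts with other kinases or inhibitors. In practical experience, sensitized Kin28 cells arrest in liquid even though phosphorylation returns, so a liquid growth test is adequate for them. Otherwise, score sensitivity on plates, and measure phosphorylation in liquid at 15 minutes.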